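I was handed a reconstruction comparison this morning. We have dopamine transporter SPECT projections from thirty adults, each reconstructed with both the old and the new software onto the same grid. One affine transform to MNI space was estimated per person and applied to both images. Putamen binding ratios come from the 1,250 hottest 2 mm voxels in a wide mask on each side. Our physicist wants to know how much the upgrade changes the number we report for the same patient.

A fixed count after affine registration makes me think about head size. Striatal volume rises only as about intracranial volume^0.4, so small heads land in template space with oversized striata, and their hottest voxels give flattering ratios. If I were ranking different people or judging them against a normal limit, I would multiply the count by DET^0.6, with DET the native-to-template determinant.

Here, though, both images in a pair share one head and one matrix. Their striata are enlarged identically, so a difference in DET cannot produce a difference between them. The quantity requested is also the change in our existing readout, which means I should measure it exactly as we report it.

I'll keep 1,250 voxels. For each image and side, I'll divide their mean by reference uptake and subtract one. Then I'll take new minus old within each patient and report the mean difference, its confidence interval and the limits of agreement. Plotting each difference against the pair's average will show whether the software adds an offset or shifts values proportionally.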